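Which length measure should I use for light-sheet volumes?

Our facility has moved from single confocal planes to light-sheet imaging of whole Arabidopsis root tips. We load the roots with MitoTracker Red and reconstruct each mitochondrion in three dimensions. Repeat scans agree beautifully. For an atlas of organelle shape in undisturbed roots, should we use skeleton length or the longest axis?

Best answer: Skeleton length follows curved organelles better, but your label needs attention first. This dye can leave Arabidopsis mitochondria looking larger and more drawn out than encoded markers do, and switching microscopes does not remove that risk. Build the atlas from dye-free roots carrying a stable matrix reporter, checking key shapes with an outer membrane marker. Repeat scans all inherit any staining effect. Little is known about its magnitude, so before reusing your volumes, compare stained and mock-stained reporter roots on your instrument, measuring both in the reporter channel.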